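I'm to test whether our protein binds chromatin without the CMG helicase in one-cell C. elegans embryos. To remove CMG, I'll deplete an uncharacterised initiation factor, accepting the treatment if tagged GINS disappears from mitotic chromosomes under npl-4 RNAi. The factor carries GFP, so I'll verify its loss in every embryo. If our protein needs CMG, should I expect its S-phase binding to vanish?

Incomplete knockdown would be the obvious fear, but I'll be checking each embryo. What bothers me is validating a treatment later than the period I care about, when things may have changed in between. Rats with local cortical serotonin lesions can test normal months afterwards, probably through fibre regrowth, despite severe earlier depletion.

My mitotic check could misreport S phase just as badly. Depleting the activator SLD-2 passes it even though GINS is recruited, maybe because inactive CMG later decays. If my factor is similar, our protein could still bind, and I'd wrongly call it CMG-independent.

Losing mitotic GINS doesn't show that assembly failed. I'll image without npl-4 RNAi from the end of meiosis II, while either defect keeps chromosomes condensed. If they lack GINS, with licensing and nuclear GINS intact, the treatment is suitable. If GINS persists, I'll suspect an activation block and use cdc-45 RNAi instead.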